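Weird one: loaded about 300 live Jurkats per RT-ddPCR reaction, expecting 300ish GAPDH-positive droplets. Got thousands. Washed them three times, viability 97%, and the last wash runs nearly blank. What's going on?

Most likely your cells are lysing in the reaction mix before droplets form. Each Jurkat holds hundreds to thousands of GAPDH transcripts, so just a few burst cells would do it. Viability and a blank wash only show they were intact before meeting the mix.

- To confirm, hold cells in mix for your usual setup time, pellet gently and run the supernatant against one from cells held in PBS. If both are low, suspect rupture during droplet generation.
- To fix it, use a device that keeps cells and reagents apart until encapsulation, or sort single cells into wells before adding mix. A cell that then bursts leaves its transcripts in one partition.
- If you have to premix, add cells last to cold mix, pipette gently with wide-bore tips and generate droplets immediately. This only shortens the exposure and may not be enough, so check that positives match the cells loaded.

For a simple cell count, assay a genomic target such as RPP30 in extracted DNA, allowing for ploidy.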